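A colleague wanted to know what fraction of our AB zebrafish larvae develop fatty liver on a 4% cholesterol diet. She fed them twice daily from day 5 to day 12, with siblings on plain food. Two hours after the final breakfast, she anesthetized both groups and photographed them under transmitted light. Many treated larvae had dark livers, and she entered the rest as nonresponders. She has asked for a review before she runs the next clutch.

Most people would score straight after feeding, as she did, or wait one night for fear of losing liver fat. Either choice can miss about a quarter to a third of responders. Lipid droplets darken the liver by scattering light, and this opacity grows stronger and more consistent over two days without food. Some of her nonresponders were probably just photographed too soon.

The next clutch needs a fast of about 48 hours, since one day is little better than none. After breakfast on day 12, she should move both groups to clean, food-free water and image them at that hour on day 14. With illumination, exposure and white balance fixed, she should score each liver and divide its mean gray value by that of adjacent muscle. Lower ratios mean darker livers.

Her controls must stay clear, because prolonged starvation can itself cause steatosis, and Oil Red O on a subset should confirm lipid. The timing rests on limited evidence, so she should also follow some individuals at 0, 24 and 48 hours. The outcome should be reported as fasting-associated steatosis, with the fast's length.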